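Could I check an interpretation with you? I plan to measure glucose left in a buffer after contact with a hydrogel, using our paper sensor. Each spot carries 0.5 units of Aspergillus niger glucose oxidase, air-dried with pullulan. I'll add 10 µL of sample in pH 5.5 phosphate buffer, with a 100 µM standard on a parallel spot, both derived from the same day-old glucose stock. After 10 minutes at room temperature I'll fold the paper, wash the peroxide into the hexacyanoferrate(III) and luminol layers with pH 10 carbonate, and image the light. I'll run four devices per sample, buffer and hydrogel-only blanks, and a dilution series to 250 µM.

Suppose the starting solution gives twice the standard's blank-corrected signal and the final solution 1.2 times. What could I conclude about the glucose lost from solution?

Glucose oxidase makes one peroxide per glucose oxidised, and the luminol light reports that peroxide. So I first wonder whether ten minutes is enough, and whether unfinished conversion would distort the comparison.

Your standard contains 1 nmol of glucose, and half a unit nominally handles 500 nmol per minute at saturation. You're far below the Km, which is roughly 30 mM, but that still gives a rate constant of roughly 1 to 2 per minute in 10 µL. Even losing half the activity on drying would leave enough to consume nearly all the β-glucose, and a thin, open spot readily replenishes its oxygen. The α form lags because it must mutarotate first, but your day-old stock gives samples and standard the same anomer mixture.

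Besides, at these concentrations the reaction is first order in glucose. Matched spots incubated for the same time convert the same fraction, so any shortfall cancels in the ratio. Incomplete oxidation won't change your answer.

Reading the signals proportionally, which your dilution series covers, the starting solution is about 200 µM and the final solution about 120 µM. The glucose concentration has therefore fallen by about 80 µM, or 40%. At unchanged volume, that is 80 nmol lost per millilitre of buffer that contacted the hydrogel. Report it with the uncertainty from your four devices per sample.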